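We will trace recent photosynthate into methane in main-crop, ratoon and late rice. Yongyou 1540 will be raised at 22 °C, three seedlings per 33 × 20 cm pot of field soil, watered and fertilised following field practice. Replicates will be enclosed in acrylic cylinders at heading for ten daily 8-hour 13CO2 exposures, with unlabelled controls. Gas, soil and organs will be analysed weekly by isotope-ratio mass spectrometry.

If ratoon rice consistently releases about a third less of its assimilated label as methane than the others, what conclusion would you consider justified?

Let's follow the carbon from the cylinder to the final ratio. The leaves fix some of our 13CO2, while the rest leaks, stays in the air or dissolves in the floodwater. A little dissolved label could reach methanogens without passing through the plant, but it must diffuse into anoxic soil and mix with a large unlabelled carbonate pool, so it is unlikely to explain a difference of a third. Because we divide by assimilated label, a smaller ratoon canopy doesn't automatically lower our number either.

Once fixed, the carbon is respired, stored in stems, sent to grain or moved below ground. Some of that last portion stays in roots and soil, and some is fermented and converted to methane. That methane can be oxidised, remain trapped or escape, mostly through the plant. We measure only what escapes, so less exudation, more oxidation and slower transport could all lower it. Our organ and soil measurements will help here: more label in ratoon grain and less below ground would favour an allocation explanation. Carbon from old stubble and roots is largely unlabelled, and its methane falls outside our ratio.

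We might also worry that pots restrict roots and alter emissions. They probably do shift absolute rates, but to create this result they would have to affect ratoon plants substantially more than the others. With the same cultivar, soil, pot size and temperature, we have no particular reason to expect that, although field seasons will add their own differences.

We can therefore conclude that, under these conditions, ratoon rice releases about a third less of its heading-stage photosynthate as methane over the sampling period than main-crop or late rice. We should calculate that from excess 13C and methane flux integrated over time. It supports lower conversion of recent photosynthate to emitted methane, without establishing a one-third reduction in total field emissions.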